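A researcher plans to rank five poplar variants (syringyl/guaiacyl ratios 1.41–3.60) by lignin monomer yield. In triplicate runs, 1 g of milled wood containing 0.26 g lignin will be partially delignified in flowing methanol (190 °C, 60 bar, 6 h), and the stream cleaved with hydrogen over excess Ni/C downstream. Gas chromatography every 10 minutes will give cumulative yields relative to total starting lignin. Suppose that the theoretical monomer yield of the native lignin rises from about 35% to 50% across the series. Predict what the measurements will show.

Cumulative monomer yield should rise across the series, with every variant falling well short of its theoretical value. If about half to 60% of the lignin dissolves, a rough estimate is 18–21% for the lowest variant and 25–30% for the highest, or about 45–80 mg of monomers per run. The curves will climb fastest early and then flatten, and the higher-ratio variants will give a larger share of syringyl products.

Monomers come from units released by cleaving ether linkages, chiefly β-O-4, while carbon–carbon bonds survive. Flow carries dissolved lignin quickly to the catalyst, limiting condensation, and excess Ni/C keeps cleavage from being the bottleneck. Measured yield is therefore approximately the fraction extracted multiplied by the monomer yield of that fraction.

Partial extraction could favour easily dissolved, ether-rich lignin, so it is worth asking whether that would hide the trend. The best variant has about 1.4 times the potential of the worst. To erase that advantage, it would have to release roughly 30% less lignin, or the dissolved fractions would have to be nearly alike despite quite different parent lignins. Neither is likely when the same species is treated identically and a substantial share is extracted. Syringyl-rich, ether-rich lignin also tends to dissolve more readily, which would reinforce the order.

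The overall ranking should thus follow the theoretical yields, although close neighbours may overlap within the scatter of the triplicates.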